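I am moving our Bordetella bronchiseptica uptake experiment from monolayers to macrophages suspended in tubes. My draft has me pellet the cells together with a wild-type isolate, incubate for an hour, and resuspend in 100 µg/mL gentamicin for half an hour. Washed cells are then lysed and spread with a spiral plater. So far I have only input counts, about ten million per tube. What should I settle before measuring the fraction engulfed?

First find a dose that leaves no detectable extracellular survivors. Treat your whole inoculum, without macrophages, with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes. Wash, spread each entire sample by hand, and adopt the lowest consistently colony-free dose. Expect roughly 1 mg/mL, although support for that number is limited. In tubes as in wells, genuine recovery may be one bacterium in ten thousand, so rare survivors of your planned dose could outnumber it. Also drop the initial pelleting, which accelerates cytotoxic injury and lets antibiotic into the macrophages.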